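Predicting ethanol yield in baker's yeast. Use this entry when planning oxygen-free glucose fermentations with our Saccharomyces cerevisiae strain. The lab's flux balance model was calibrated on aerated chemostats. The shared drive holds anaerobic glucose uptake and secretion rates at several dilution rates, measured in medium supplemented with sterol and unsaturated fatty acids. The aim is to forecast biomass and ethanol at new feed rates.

1. Refit ATP maintenance before forecasting, because an aerobic fit absorbs errors in respiratory ATP yield. In E. coli, the total is about 70 mmol/gDW/h in fast aerobic growth but a nearly constant 20 anaerobically. Yeast needs its own numbers.
2. Close oxygen, allow the supplements, and fix measured growth and succinate secretion, so that the model represents each culture. Use measured biomass composition where available.
3. Adjust total maintenance until minimum glucose uptake matches each measurement. This ties the cost to well-established fermentative yields.
4. Fit these totals against growth rate with a free slope and intercept, because rescaling the aerobic line could keep the wrong shape.
5. Enter the intercept as the maintenance reaction's lower bound and the slope as the biomass reaction's maintenance cost. Change ATP, water, ADP, phosphate and protons together to keep the balance, and retain building-block ATP.
6. Test against ethanol rates withheld from fitting. Evidence across laboratories is mixed even for E. coli, so confirm that the refit improves your yeast predictions.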